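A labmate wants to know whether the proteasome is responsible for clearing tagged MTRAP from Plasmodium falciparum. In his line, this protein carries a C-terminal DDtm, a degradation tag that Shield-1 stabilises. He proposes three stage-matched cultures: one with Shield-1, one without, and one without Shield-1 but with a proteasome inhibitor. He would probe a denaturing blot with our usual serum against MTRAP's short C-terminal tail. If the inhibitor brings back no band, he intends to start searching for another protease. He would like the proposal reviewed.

A band forms only where protein is present and the antibody binds it. In P. falciparum, the tail serum detects native MTRAP on denaturing blots but fails to show MTRAP-DDtm. His inhibitor could therefore preserve the fusion without producing a band, sending him after a protease for no reason.

He should probe with an antibody against MTRAP's middle region, which does reveal the fusion, and add a lane of untagged parental lysate. The band to measure appears in tagged parasites grown with 2 μM Shield-1, near the native apparent mass plus the tag mass, and is missing from the parent.

Next he needs to establish that there is any loss to rescue, because attaching a degradation tag does not ensure degradation. With signals in the linear range and normalised for loading, the fraction lost is 1 − (signal without Shield-1 / signal with Shield-1). Only if the band falls can he ask whether the inhibitor prevents that fall.

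I recommend running the experiment with the middle-region antibody and postponing the protease search.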